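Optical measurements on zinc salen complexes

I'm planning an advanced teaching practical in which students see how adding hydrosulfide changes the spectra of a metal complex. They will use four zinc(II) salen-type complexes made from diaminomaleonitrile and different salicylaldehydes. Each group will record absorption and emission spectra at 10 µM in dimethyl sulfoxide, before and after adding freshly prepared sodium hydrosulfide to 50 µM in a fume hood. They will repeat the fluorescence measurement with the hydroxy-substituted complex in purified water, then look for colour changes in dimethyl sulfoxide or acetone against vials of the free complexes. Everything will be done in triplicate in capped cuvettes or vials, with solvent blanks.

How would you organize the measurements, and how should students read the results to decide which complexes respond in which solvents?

Your before-and-after design makes each complex its own reference, so what matters is whether anything else could cause the change. Glutathione and cysteine can bind zinc, but they would need to be present at micromolar levels, and nothing here supplies them. They matter only for claims about biological selectivity.

Hydrosulfide is also a base and may deprotonate the hydroxy complex. That affects the explanation, but it still counts as a response to the reagent. A sodium hydroxide comparison would make a useful extension if students want to discuss mechanism.

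I would run the plan as written. Have students record blanks and free-complex spectra, add a small volume of fresh NaSH, and rescan after a fixed interval, keeping each complex's excitation wavelength and slits unchanged. A matching addition of stock solvent accounts for dilution. Do the DMSO series first, then the aqueous fluorescence, then the vials against white paper.

Students should tabulate band shifts, intensity ratios and colours for each complex and solvent tested. A reproducible change beyond the solvent-only addition, in a solution that stays clear, is a response, whether emission rises or falls. Unchanged colour does not override a spectral change, and conclusions about water apply only to the hydroxy complex.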